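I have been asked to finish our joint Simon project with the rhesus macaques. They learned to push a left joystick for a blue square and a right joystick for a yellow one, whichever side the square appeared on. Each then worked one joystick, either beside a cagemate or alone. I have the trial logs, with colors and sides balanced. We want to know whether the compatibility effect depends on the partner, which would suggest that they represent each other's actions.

Everything rests on what the monkeys did alone. Their training always demanded a push, so why would they now sit still for the other color? A monkey that pushes every time scores 50% on compatible and incompatible trials alike. That forced zero could give me a significant interaction that only looks social.

Before subtracting anything, I will tabulate absolute accuracy and the response rates on go trials (H) and no-go trials (F) for every monkey in every condition, paired ones included. Here accuracy = (H + 1 − F)/2. If they already withhold selectively, I can skip retraining. If H and F are both near one, the control tells me nothing, and I must teach withholding.

I would use central squares, starting with forced-correct trials, then allowing errors and rewarding both correct pushes and correct waits. The wait would grow from about one second to the full response window, increasing after two consecutive 40-trial blocks at 80% correct. Each session would require eight out of ten on a refresher, and H must stay clearly above F during testing.

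Next I would run the solo task with and without rewards for waiting, in counterbalanced order. The rewarded version matches a joint task where the partner's success feeds both. I would collect the other conditions afresh and test compatibility by condition in a binomial mixed model.

A solo effect would mean that no partner is needed. A directional push is itself spatial, so a single button is worth trying, though that explanation is untested and training carryover is possible. A joint-only effect would still need a matched nonsocial control for spatial referencing.

Evidence on retraining is thin and labs disagree, so I must check this in our own monkeys. If the control failed and we cannot retest, I will write that these data neither establish nor exclude co-representation.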